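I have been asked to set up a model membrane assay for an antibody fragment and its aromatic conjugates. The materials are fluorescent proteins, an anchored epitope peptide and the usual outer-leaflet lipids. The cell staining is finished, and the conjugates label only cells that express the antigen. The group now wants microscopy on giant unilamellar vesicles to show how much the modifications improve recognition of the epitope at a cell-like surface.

My first concern is whether a bright rim will mean recognition at all. Aromatic groups can bind exposed lipid, and cholesterol and phosphatidylethanolamine make this worse, probably because small headgroups leave hydrophobic sites uncovered. Clean cell staining cannot reassure me, since cells carry a glycocalyx that probably keeps the conjugates off. My vesicles need a coat too.

I will therefore include x mol% DSPE-PEG2000, with POPC and cholesterol each at 0.4(100−x) mol% and sphingomyelin at 0.2(100−x) mol%. A trace of lipid dye will come out of the POPC share.

The essential job is finding x before any peptide goes in. I will cover 0 to 5 mol% and incubate each batch with the stickiest conjugate at its working concentration, say 250 nM for 15 minutes. On 20 or more vesicles per condition, I will divide membrane intensity at the equator by background intensity. A value of 1 means nothing detectable has bound. I want the smallest x at which the conjugate reads like the unmodified fragment. I expect 2–3 mol% here and nearer 5 mol% for POPC alone, so each mixture gets its own titration.

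Next I will mix anchored peptide into the lipids in organic solvent, at one per 250 lipids, and electroform. Modified and unmodified fragments will each meet coated vesicles bearing nothing, the epitope, or a mutant with alanines at the critical residues. Only the intact epitope should light up, in agreement with the antigen-positive and antigen-negative cells.

Coated POPC vesicles with epitope will be my positive control. An unmodified fragment may bind these yet miss a membrane-proximal epitope in thicker, stiffer cholesterol-rich bilayers, so that alone would not indicate failed reconstitution.

These amounts come from just one Fab with two modifications, which is why I am titrating. Success would establish neither the glycocalyx explanation nor cellular affinities. If the group later wants intrinsic lipid affinity, I will leave the PEG out.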